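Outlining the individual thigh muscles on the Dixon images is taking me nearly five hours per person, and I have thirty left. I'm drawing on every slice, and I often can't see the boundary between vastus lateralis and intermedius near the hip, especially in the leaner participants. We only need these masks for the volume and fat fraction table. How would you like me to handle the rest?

Please stop drawing every slice, as volume and fat fraction don't need it. Merge vastus lateralis and intermedius along their whole length for everyone, including those you've finished. They are often partly fused proximally, so there may be no boundary to find.

1. Draw a slice every 20 to 25 mm, closer near the muscle ends, using the same bony landmarks for everyone. The opposed-phase images often help in lean participants.
2. Interpolate with Fill between slices in 3D Slicer, then scroll through and correct obvious errors.
3. Use the full masks for volume, and erode them by one voxel in plane for fat fraction, to keep surrounding fat out.

Before starting the thirty, test this by thinning copies of two or three finished masks and interpolating them. Agreement within about 3% for volume and one percentage point for fat fraction is good enough. If a muscle misses that, halve its spacing.

Aim for 60 to 90 minutes per person. If it still takes over two hours, try an automatic tool such as MuscleMap or Dafne and correct its output. Save screenshots of any other doubtful boundaries, and we can settle them together.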